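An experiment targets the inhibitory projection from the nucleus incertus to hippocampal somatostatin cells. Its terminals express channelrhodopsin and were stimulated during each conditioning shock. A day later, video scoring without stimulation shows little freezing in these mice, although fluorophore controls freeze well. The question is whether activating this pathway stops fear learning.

Start with what stimulation does. The terminals inhibit somatostatin cells, which releases some principal cells from dendritic inhibition. Those cells are then probably favored for storing the memory. The chamber alone may later fail to reactivate them. Since freezing requires both storage and retrieval, a low score cannot identify which failed.

It follows that you must recreate the training state. Using the original fibers and light settings, record two minutes off, three on and two off, without shocks. Inhibiting somatostatin cells can evoke freezing somewhere new, but other manipulations may work only where training occurred. Therefore use both contexts, counterbalancing their order and, in new cohorts, the position of the unstimulated test.

For each mouse and context, subtract first-period percent freezing from light-period percent freezing, and compare with fluorophore controls. Stimulation might itself immobilize mice, so include opsin animals shocked without light. A reversible rise requiring prior pairing means an association was stored. Poor recall throughout, with verified stimulation, supports impaired formation or consolidation without proving it. Findings across labs are mixed, so verify the effect in your own animals.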